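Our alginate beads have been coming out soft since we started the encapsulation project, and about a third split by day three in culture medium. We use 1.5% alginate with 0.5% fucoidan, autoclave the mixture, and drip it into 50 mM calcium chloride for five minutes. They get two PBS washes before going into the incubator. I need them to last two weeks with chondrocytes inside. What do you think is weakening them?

My best bet is the PBS washes, with autoclaving close behind. Phosphate pulls calcium out of the gel and sodium replaces it, so the beads swell and split. Wash in HEPES-buffered saline with 2 mM calcium chloride instead.

Autoclaving shortens alginate chains, which would explain beads that are soft from the outset. Sterilize the solution through a 0.22 µm filter, or buy sterile alginate if it's too viscous. Your crosslinking is also light, so use 100 mM calcium chloride for ten minutes, which chondrocytes tolerate well, with at least ten volumes of gently stirred bath.

To tell these apart, make cell-free beads from autoclaved and filtered solutions, wash half of each in PBS and half in calcium saline, and compare diameter and splitting over three days in medium. Softness before washing points to the polymer or crosslinking, while swelling afterward points to calcium loss. Include a batch without fucoidan, since it doesn't gel with calcium and may weaken the network.

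Check your medium too, as DMEM has about 1.8 mM calcium but Ham's F-12 only about 0.3 mM. Supplement to around 2 mM if needed.

If they still won't last two weeks, move to 2% high-guluronate alginate, then try replacing a fifth of the bath calcium with strontium. Recheck viability, and expect slower dissolution when you recover the cells.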